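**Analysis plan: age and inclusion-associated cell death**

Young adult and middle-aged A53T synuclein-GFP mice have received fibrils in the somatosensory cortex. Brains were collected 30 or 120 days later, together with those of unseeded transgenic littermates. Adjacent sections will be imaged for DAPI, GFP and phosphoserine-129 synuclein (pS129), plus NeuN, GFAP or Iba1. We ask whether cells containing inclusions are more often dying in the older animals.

Because the synuclein carries GFP, inclusions can be recognized even when they lack pS129. This small subset often occurs in pyknotic cells, so a double-positive definition would underestimate death. The association is only qualitative, and we will quantify it in both age groups.

**Selection.** Readers blinded to age and pS129 will choose fields and identify intense, compact or flame-shaped GFP. Size and intensity limits will be fixed beforehand on unseeded littermates.

**Scoring.** Somatic inclusions will be paired with nuclei in three dimensions. Pyknosis, pS129 and cell type will then be rated independently, and no cell will be excluded for lacking a marker.

**Outcome.** Each mouse will contribute its number of pyknotic hosts divided by all GFP-defined hosts, also stratified by pS129 status and cell type. Ages will be compared within cell type and interval, since astrocytes survive far longer than affected neurons and may dominate by day 120.

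**Validation.** Additional sections will receive anti-GFP in a separate channel, ubiquitin staining and TUNEL to check signal identity, aggregation and death, with priority given to pS129-negative objects.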